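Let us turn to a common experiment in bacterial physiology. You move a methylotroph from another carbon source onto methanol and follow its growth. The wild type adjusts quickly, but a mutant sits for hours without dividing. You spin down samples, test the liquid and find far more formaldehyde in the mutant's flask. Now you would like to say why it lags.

Most of you will suspect poisoning. But a puddle under a bucket can mean either an overflow or a hole. A mutant can shed several times the usual formaldehyde, and lag, while its internal level and survival remain normal. You have to look inside the cells of every strain and ask whether they are alive.

Begin with a heavy inoculum, around OD600 0.2, because a lagging culture will not grow the biomass for you. Hold lanthanides constant, as they can cut internal peaks to roughly a third. Take more than 5 mL every two to three hours, since the inside can peak hours before the outside. Always include wild type, which has a brief spike of its own. Each time, note the OD and count colonies, or use an ATP assay validated against counts.

Spin 5 mL straight away at 16,000 × g. Take off every drop and save it for Nash and formate assays. Suspend the pellet in 25 mM Tris-HCl, pH 8.0, containing 150 mM NaCl. Write down the volume, which a pilot should show is small enough to lift wild type clear of the blank. Alternate one minute of bead-beating with two minutes on ice, five times, and spin away the debris.

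In each of three wells, combine 50 µL of lysate with 50 µL of 34 mM Purpald in NaOH. Wait 20 minutes, add a fixed volume of 33 mM sodium periodate, and read at 550 nm against fresh standards spanning 0.1–100 µM. Multiply by your resuspension volume, then divide by cell number times mean cell volume from microscopy. Check spike recovery, and estimate carryover from residual medium volume times its concentration.

Too much inside while cells die points toward toxicity. Normal contents in surviving cells, with plentiful formaldehyde and formate outside, point toward lost carbon. The evidence for these patterns is narrow and correlational, so judge against your own wild type.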